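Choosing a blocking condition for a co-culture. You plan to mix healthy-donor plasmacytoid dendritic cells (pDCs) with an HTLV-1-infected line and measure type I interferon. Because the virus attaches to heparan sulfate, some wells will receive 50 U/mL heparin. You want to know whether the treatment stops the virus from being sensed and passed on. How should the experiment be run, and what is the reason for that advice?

Interferon and transmission are separate outcomes that need not move together. At 50 U/mL, heparin increases both interferon and conjugates between pDCs and infected cells, while transmission to reporter T cells does not detectably change. Calling these wells "blocked" would mislead you, and so would reading their extra interferon as extra spread.

1. Split each donor's pDCs between untreated wells and several heparin doses. Use 20,000 pDCs with 20,000 infected cells, collect supernatant at 20–24 hours, and compare interferon within the donor.
2. Measure transmission to reporter T cells in parallel. In both assays, include the envelope's receptor-binding domain (RBD), which lowers both outcomes.
3. Stimulate pDCs with a TLR7 agonist, with and without heparin. If that response shifts, suspect a direct effect on pDCs.
4. Count contacts in a separate culture of 100,000 fluorescent infected cells and 40,000 pDCs. After 4–5 hours in low-adherence plates, fix, stain for CD123 and run imaging flow cytometry. Divide conjugates by conjugates plus single cells. Compare within a line, because lines that form more conjugates do not necessarily induce more interferon.

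The reason for testing is that inhibition of free virus is an unreliable guide to infected cells. Before borrowing any result, check the form of virus used and when the reagent was added.

The reason for the increase itself is not established. Heparin might bridge pDCs to the virus-bearing matrix on infected cells. It might instead raise pDC responsiveness or uptake while separately clumping cells. The advice holds either way. Expect the increase at this dose, though it apparently rests on one infected line, so your comparison must settle other lines and doses.

Claim a transmission block only if transmission falls, and a sensing block only if interferon falls while the agonist response holds. Where an outcome stays flat or rises and RBD lowers it, reject heparin as a block for that outcome at that dose.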